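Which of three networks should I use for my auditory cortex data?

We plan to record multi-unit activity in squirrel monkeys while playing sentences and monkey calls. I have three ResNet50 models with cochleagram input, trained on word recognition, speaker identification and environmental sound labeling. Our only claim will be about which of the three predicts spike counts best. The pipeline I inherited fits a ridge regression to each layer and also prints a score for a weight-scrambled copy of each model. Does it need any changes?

Best answer: You can use it as it is.

The scrambled copies would matter if you wanted to say how much training contributes. For a cochleagram-input ResNet50 predicting squirrel monkey multi-unit activity, shuffled trained weights predict worse than a fresh default initialization, and much worse for calls. Subtracting the shuffled score therefore exaggerates the benefit of training, and that question calls for a control with no trained weights, biases or normalization statistics.

Your only claim, though, is a ranking of three trained models. Each one's score depends on its own activations and the recorded spikes. No untrained network enters that calculation, so rebuilding one could not change the order.

Run the comparison in the ordinary way:

1. Present the same sounds to all three networks, using the preprocessing each was trained with.
2. Extract the activations of each layer and align them to the same time bins as the spike counts.
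3. Divide the sounds into folds, keeping all repeats of a sound together. Use the same folds for every network.
4. Fit time-lagged ridge regressions with a common set of lags. Choose the penalty and the best layer within the training folds, so that the test sounds influence neither choice.
5. Correlate predicted and recorded responses on the held-out sounds, scoring sentences and calls separately.
6. Compare the networks site by site, and report the paired differences with their uncertainty, allowing for sites that come from the same animal.
7. Fit the same regression to a good cochleagram, so that readers can see whether the winner improves on a linear model of the sound. If you use a mel spectrogram for this, log-scale its amplitudes.

Leave the scrambled scores out of the ranking table, keep your pipeline, and choose the network on its held-out predictions.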